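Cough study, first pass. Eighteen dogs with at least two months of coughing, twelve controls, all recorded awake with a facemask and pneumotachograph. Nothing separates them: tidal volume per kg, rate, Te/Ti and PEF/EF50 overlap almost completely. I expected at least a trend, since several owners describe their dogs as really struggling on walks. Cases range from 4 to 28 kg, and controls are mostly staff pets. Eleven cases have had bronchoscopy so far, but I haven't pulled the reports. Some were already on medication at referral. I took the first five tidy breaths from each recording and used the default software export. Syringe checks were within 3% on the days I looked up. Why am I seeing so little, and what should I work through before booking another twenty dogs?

Most likely you're applying an insensitive test to a mixed group. Many coughing dogs have no flow limitation at rest, even if they struggle on walks. I'd hold the bookings and work through these in order.

1. Pull the bronchoscopy reports. Plot individual dogs by diagnosis and severity, separating bronchitis, tracheal collapse and bronchomalacia, and mark those on medication. If the worst cases stand out, narrow your recruitment.

2. Reselect breaths blind to group, since the first tidy five may exclude the abnormal ones. Take 10 to 20 settled breaths by fixed rules, without panting and with inspired and expired volumes within 10%.

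3. Inspect the raw loops and check the software's smoothing and definitions. Add flow with 25% of tidal volume remaining, as PEF/EF50 can miss late flattening. Plot flow against time too, because severe bronchomalacia can give a fast exhalation followed by a long tail that moves too little air to show on a loop. Check the zero, end each expiration at the next sustained inspiration, and calculate the fraction of Te spent below 25% of PEF after the peak. Compare that with the scope findings, as it's unproven for milder collapse, large dogs and separating causes of cough.

4. Adjust for size, age and body condition, because dividing by weight won't equalise 4 and 28 kg dogs. Screen the controls for airway disease too.

Your syringe checks make calibration an unlikely culprit.

Then retest five or six confirmed, severe cases and matched controls, before and after a gentle six-minute walk if they can manage it safely. Repeat on another day to measure variability. If even those overlap, including on the time plots, switch to cough counts, walk distance and fluoroscopy, because twenty more dogs are unlikely to help.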